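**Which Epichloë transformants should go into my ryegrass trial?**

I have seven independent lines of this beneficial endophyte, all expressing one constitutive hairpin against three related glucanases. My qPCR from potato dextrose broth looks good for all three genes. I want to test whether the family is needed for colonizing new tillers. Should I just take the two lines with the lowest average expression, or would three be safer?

**Best answer:** Your RNA came from broth, but your phenotype happens inside grass. The same line can silence a gene in a flask and express it above wild type in a plant, even with a constitutive hairpin. You could see normal colonization and wrongly dismiss the family.

Keep all seven for now. Sample wild-type-colonized tillers over time to see when each gene comes on. Then harvest early and established tissue for every line, wild type and empty vector, with at least three plants each per stage.

Run separate assays for the three targets and their untargeted relatives, placing primers outside the hairpin fragments. Normalize to stable fungal references that don't amplify ryegrass. If efficiencies are close to 100%, use 2^(−ΔΔCq), calibrated to wild type in tillers of the same age.

Don't average across genes, because that hides escapes. Take several lines with all three down in the plant, recheck them during the trial, and require matching phenotypes. If none qualifies, rebuild or narrow your claim. The evidence here is thin and comes from pathogens, but these measurements will settle it for your lines.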